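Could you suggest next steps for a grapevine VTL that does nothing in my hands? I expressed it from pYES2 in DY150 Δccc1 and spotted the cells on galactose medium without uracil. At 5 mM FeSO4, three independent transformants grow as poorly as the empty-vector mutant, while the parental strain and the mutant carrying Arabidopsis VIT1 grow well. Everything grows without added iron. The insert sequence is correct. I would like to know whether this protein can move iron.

Most people would lower the iron next, and that is the right move here. Changing strains takes priority when a negative comes from BY4741, where plant VTLs can fail despite being able to rescue in DY150. Your cells are already DY150, so go straight to ordinary troubleshooting.

1. Pour fresh selective galactose plates with a range of FeSO4, for example 0, 1, 2, 3, 4 and 5 mM. A weak transporter may protect cells against a moderate load and be overwhelmed by a higher one.

2. Bring the cultures to equal density and spot fivefold serial dilutions. Put the parent with empty vector, the mutant with empty vector and the VIT1 control on every plate. Add a VTL known to complement if you can get one, since it is a better guide to whether modest activity is detectable.

3. Read the concentrations at which the empty-vector mutant is impaired and the positive controls grow. Look for your transformants consistently growing further along the dilution series than that mutant. They need not match the parent.

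4. If there is still no difference, check that the protein accumulates. Make a tagged version, induce it with galactose and run an immunoblot, using an extraction that retains membrane proteins.

5. Examine a fluorescent fusion alongside a vacuolar membrane stain such as FM4-64. Protein that is poorly delivered in yeast may be unable to protect the cell. Bear in mind that a tag can itself disturb targeting.

6. Match the conclusion to the outcome. Rescue supports removal of iron from the cytosol, but does not tell you whether the iron enters the vacuole or leaves the cell. Nor does it establish metal specificity or location in the plant. If nothing rescues, report no complementation in DY150 Δccc1 over the range tested, together with your expression and imaging findings. The protein could still transport iron in grapevine.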